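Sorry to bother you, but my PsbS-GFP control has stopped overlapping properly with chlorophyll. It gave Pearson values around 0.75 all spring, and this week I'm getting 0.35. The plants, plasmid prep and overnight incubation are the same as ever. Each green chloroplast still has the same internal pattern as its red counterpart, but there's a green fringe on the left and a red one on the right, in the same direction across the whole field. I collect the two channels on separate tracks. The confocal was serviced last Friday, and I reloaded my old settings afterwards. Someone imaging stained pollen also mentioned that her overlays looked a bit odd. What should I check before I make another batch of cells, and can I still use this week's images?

This looks like a registration error between the two tracks, probably introduced at the service, so your cells are very likely fine. Matching patterns with a uniform sideways shift point to the optics, and the pollen overlays support that.

Before making more cells, I'd check these:

- Image multicolour beads, such as 0.5 µm TetraSpeck, with your usual objective, zoom and tracks. An offset confirms an instrument problem, and a z-stack will reveal any axial shift too.
- Collect both channels in one track using 488 nm, which excites GFP and chlorophyll. If the fringe disappears, suspect laser alignment or a dichroic changing between tracks.
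- Rebuild the settings from scratch, since the old file may have restored outdated alignment values. If the shift persists, send the bead images to the facility manager and ask for realignment.

This week's images are probably usable. Measure the offset from beads before anyone adjusts the microscope, apply that same translation to every image taken with those settings, crop the edges and recalculate Pearson. Your PsbS control should return to around 0.75. Avoid aligning each candidate to its own chlorophyll signal, which could manufacture overlap. Keep the originals and report the correction.

Until it's fixed, single-track imaging should work, provided an untransfected cell shows negligible signal in the GFP channel.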